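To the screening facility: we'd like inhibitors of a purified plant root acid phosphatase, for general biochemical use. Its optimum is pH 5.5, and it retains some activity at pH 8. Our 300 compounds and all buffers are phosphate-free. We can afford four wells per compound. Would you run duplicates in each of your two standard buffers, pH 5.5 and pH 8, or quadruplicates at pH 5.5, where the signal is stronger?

Contaminating phosphate often produces false hits with these enzymes, but your materials exclude it.

You are choosing between covering two conditions and measuring one more precisely. Extra precision helps with small effects, but a compound's action can itself depend on the condition, and repetition won't uncover what the chosen one conceals.

Among bacterial acid phosphatases, a ligand can increase activity at the acidic optimum and reduce it at pH 8. That rests on slight evidence, with no known mechanism, and your plant enzyme may behave differently. If it does share the behaviour, the quadruplicate design would confidently reject compounds that you want.

We recommend duplicates in both buffers, which should show whether it does. We'll first find an enzyme amount and incubation time giving linear nitrophenol release in each. We'll then screen at 100 µM, stop 60 µL samples in 100 µL of 3 M NaOH, and read at 405 nm. After blank subtraction, each rate will be divided by the vehicle rate at the same pH. You'll receive two hit lists, and should retest everything appearing on either, even a compound that stimulates in the other buffer.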